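A standard set of surface markers is supposed to purify type 2 dendritic cells, which present antigen to T cells. In marrow grown with the factor FLT3L, it also collects precursors. These swallow antigen avidly, making the dendritic cells seem better at uptake than they are.

Similarly, a Rorc lineage reporter is used to count innate lymphoid cells, but the far commoner T cells carry it as well. Those showing little T cell receptor escape exclusion and inflate the total.

Both selection rules admit strangers, which are then reported under the target's name.

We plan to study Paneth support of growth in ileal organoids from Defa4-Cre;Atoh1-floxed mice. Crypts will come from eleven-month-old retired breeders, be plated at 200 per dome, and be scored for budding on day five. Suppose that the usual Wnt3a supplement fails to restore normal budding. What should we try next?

The driver is our selection rule, and organoids inherit whatever it has altered during the donor's life. If additional lineages are absent, screening more supplements could lead us to call their products Paneth factors.

In the animal, this deletion outgrows its Paneth specificity: older mice lose small intestinal secretory cells generally, while retaining colonic ones. Evidence is slight and from TNF-overexpressing mice, and carry-over into culture is only a suspicion. Unlike contaminants in a sort, missing cells cannot be gated away, so validate each donor age.

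1. Fix ileum and colon from every donor.
2. Stain tissue and organoids for lysozyme, MUC2 and chromogranin A, alongside age-matched controls, using the same differentiation medium for all cultures.
3. If goblet or enteroendocrine cells are depleted, label the line as broadly secretory-deficient.
4. Repeat the rescue with 6–10-week-old donors, confirming that their cultures retain both lineages.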